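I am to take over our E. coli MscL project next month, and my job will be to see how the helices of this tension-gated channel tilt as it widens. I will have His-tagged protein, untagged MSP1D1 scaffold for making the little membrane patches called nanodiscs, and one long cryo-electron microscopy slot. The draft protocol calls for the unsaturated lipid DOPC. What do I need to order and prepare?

First I need to order DSPC. A long, saturated lipid feels like the wrong partner for a protein that flattens, but in nanodiscs it gives flattened, partly expanded E. coli MscL. DOPC gives the closed channel, so the draft would only get me my control.

I'll prepare both, dissolving the lipids in pH 7.5 buffer containing 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside. Channel, scaffold and lipid go together at 1:1:80 by moles. After 40 minutes at room temperature, they get Bio-Beads overnight at 4 °C to strip detergent, followed by nickel purification.

Before spending my slot, I need a short session on each, with averaged side views showing flattening in DSPC alone. Then I'll collect as much as possible, because expansion varies among particles and even tens of thousands of movies may show only helices, without side chains.

Poor yield could tempt me to add lipid or warm the assembly. Either change means repeating the comparison, and if flattening disappears, I'll return to the original conditions.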